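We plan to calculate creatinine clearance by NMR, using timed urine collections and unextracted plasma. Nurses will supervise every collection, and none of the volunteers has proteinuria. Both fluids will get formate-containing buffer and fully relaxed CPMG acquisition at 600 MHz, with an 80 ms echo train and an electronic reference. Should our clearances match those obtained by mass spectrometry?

Missed urine is the usual worry with clearance, but supervision takes care of that. I'd look instead at your dividing one measurement by another when only one comes from a fluid full of macromolecules. Brief, repeated binding to something large makes a small molecule's signal decay faster. An echo train then removes part of it and leaves a broadened peak, and a loss on only one side of a ratio can't cancel.

Your urine creatinine will be nearly all visible, while protein will hide some in plasma. Since plasma is the denominator, expect clearances that are too high, flattering the kidneys. A plasma value 20% low inflates clearance by 25%.

You can use the broadening to estimate the plasma total. Record creatinine and formate in a well-shimmed protein-free standard, keeping buffer, temperature and apodization the same. In each plasma spectrum, find how many Hz wider than the standard a resolved creatinine line is at half height. Take off formate's increase in width, which reflects shimming because formate doesn't bind. Multiply visible creatinine by about 1 + 0.567 × what remains, the empirical factor for your settings. Check a few methanol-extracted aliquots, looking for agreement within about 10%, and calculate each clearance from that person's corrected value.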